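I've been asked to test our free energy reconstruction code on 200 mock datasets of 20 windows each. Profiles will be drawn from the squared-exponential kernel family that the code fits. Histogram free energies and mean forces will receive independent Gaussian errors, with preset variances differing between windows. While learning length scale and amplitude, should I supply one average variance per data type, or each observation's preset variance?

Either choice declares the noise in advance and lets the kernel adapt. That gives me pause, since adjustable parts of a model bend to make up for a mistaken declaration. With real trajectories, residuals include kernel mismatch, numerical error and unmodelled correlations. Sampling variances leave those out, and the length scale can collapse in pursuit of them.

That requires some scatter beyond what I've declared. These profiles come from the very kernel being fitted, and the added errors are independent and exactly specified. There is no missing contribution.

I'll take the second option and fix each observation's noise at its preset variance. Averaging would only discard correct information about which windows are more precise. Then I'll learn length scale and amplitude normally, and compare the reconstructions with their generating profiles.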